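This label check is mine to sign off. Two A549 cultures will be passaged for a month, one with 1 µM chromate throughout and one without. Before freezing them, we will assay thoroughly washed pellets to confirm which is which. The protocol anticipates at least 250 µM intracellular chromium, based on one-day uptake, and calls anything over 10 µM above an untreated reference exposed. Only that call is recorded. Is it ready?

Carryover from the medium is the obvious objection, but the washes deal with it.

What catches my eye is a day-one figure being applied to a month-old treatment. Long exposures often deliver less than their beginnings promise, and passaged A549 cells can end up with only about a third of their initial chromium. The anticipated 250 µM may well turn out to be 90 µM.

Could that change a call? It would have to push the exposed culture under the cutoff, and 90 µM clears it many times over. Nobody will use the anticipated figure to match a dose or report a burden. The labels come out the same either way, so I will run the check as it stands.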